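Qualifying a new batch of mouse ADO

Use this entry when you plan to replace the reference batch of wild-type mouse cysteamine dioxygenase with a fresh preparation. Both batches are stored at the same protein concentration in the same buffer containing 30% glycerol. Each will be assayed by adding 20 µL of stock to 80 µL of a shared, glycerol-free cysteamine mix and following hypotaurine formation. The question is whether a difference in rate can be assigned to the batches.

Yes, it can. Glycerol confounds such comparisons when the reactions contain different amounts, because high concentrations accelerate cysteamine oxidation by mouse ADO. Here, equal volumes of the same storage buffer enter the same mix. Both reactions contain 6% glycerol, so the ordinary side-by-side assay is valid.

1. Set the acceptable difference from the reference before starting. This keeps the result from influencing the criterion.

2. Thaw one aliquot of each batch on ice and confirm the protein concentrations by the same method. An error in concentration would appear as a difference in specific activity.

3. Prepare enough fresh cysteamine mix for all reactions and bring it to 25 °C. Cysteamine oxidizes in air, and one mix gives both batches the same substrate supply.

4. Start three reactions per batch, each with 20 µL of stock and 80 µL of mix. Alternate between batches so that drift over the session affects them equally.

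5. Run blanks with 20 µL of storage buffer in place of enzyme. These reveal any signal that arises without catalysis.

6. Quench samples at several early times and quantify hypotaurine, for example by capillary electrophoresis coupled to mass spectrometry. Prepare standards in the final reaction buffer and process them like the samples. One curve serves both batches because their solvent is identical.

7. Fit the linear part of each time course, subtract the blank rate and divide by the amount of enzyme. Later points can understate activity as substrate runs down.

8. Calculate the ratio of new to reference activity, with its confidence interval. Record the conditions, including the 6% glycerol, so that the next comparison can reproduce them.

No buffer exchange or glycerol series is needed. Attribute a difference beyond the assay scatter to the batches, and accept the new preparation if it meets the criterion from step 1.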